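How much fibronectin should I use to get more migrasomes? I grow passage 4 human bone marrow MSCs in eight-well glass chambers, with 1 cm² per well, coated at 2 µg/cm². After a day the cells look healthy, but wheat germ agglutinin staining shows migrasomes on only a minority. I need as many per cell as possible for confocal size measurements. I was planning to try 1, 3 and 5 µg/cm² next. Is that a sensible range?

**Best answer:** Change the coating to poly-L-lysine at 5 µg/cm². For your wells, that means 0.2 mL of a 25 µg/mL solution.

Fibronectin seems natural because crawling cells leave migrasomes behind them. However, MSCs also make them while staying put, on fibres exposed when their edges withdraw. A good surface for migration therefore need not give the highest yield, and titrating fibronectin cannot reveal a better material. Expect more per cell on poly-L-lysine than on fibronectin, collagen IV or laminins, probably because fibres stay more firmly attached.

Plate sparsely in low-glucose DMEM with 10% fetal calf serum and fix with paraformaldehyde at about 24 hours. Waiting longer risks losing migrasomes through detachment. Image all the way around each stained cell, including fibre tips and junctions, and confirm a subset with TSPAN4.

The evidence for this ranking is limited, so keep fibronectin wells at 5 µg/cm² alongside. Count over 50 cells per coating in each of three independent experiments, and check that the same coating has the higher median every time.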